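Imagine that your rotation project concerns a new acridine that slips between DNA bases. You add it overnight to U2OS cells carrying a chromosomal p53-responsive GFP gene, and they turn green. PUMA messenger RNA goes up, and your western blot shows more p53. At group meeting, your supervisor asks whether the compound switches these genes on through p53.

It feels as though you have three witnesses. But some intercalators knock histones off DNA, and that can turn on both GFP and native genes without p53, probably because stress promoters are already poised to fire. The protein can accumulate without driving either signal.

So take p53 away. That is the experiment to remember. Treat parental cells beside pooled knockout clones, blot after treatment to verify the knockout, and measure GFP and PUMA across tightly spaced doses. Add bleomycin, which breaks DNA but spares nucleosomes. Only the parental cells should respond. Add aclarubicin, which damages chromatin, and both should respond. Why not doxorubicin? It does both things, so it cannot separate them.

For each genotype, take the signal per cell, make sure it clears background, and calculate both the ratio to vehicle and the difference from vehicle. If induction disappears in the knockout, you have p53 dependence. If it survives, at least part bypasses p53, and you should look for histone loss directly. Labs have had mixed results here, so test this in your own line.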